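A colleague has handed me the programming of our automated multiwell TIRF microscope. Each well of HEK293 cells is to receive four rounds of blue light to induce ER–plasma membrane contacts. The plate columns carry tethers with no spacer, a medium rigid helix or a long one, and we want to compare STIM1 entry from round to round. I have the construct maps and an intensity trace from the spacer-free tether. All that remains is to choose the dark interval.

Most people would copy the interval from the spacer-free trace, reasoning that the shortest tether has the highest effective concentration and must be the last to let go. It is actually the quickest to clear. Longer rigid spacers produce contacts that form sooner, spread wider, fade more slowly and leave a larger remainder. Their later rounds would start on leftover contacts, which I could mistake for a memory of stimulation. I need a single-round pilot first.

1. I will rank the gaps from the maps, adding the dimerizer to 0.15 nm per helical residue on both sides. The widest should dictate the interval. Outside roughly 9 to 23 nm, or with flexible linkers, I cannot assume the trend.

2. I will hold light dose and expression constant across wells. Brightness changes the rates, and abundant protein imitates a long spacer.

3. I will follow recovery under non-activating illumination for tens of minutes, extending the run until the long tether's trace is flat.

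4. I will measure contact area fraction, size and density, because TIRF intensity also varies with gap width. That means top-hat filtering and Otsu thresholding the plasma membrane partner's images, omitting pre-existing intracellular spots.

5. I will fit area to A₀ + ΔA(1 − exp(−k_on·t)) in the light and P + (A_peak − P)exp(−k_off·t) afterward, with P unconstrained. Half-times are ln2/k, and carryover is (P − A₀)/(A_peak − A₀).

6. I will allow about five recovery half-times, then require baseline area before the next pulse. Waiting that long only brings the trace near P. If P stays elevated, I will use fresh wells for single rounds, without concluding that the contacts are permanent.

7. I will check STIM1 entry directly. The short tether cycles best but may largely shut STIM1 out, and MAPPER would label it regardless. The medium helix may be our workable compromise.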